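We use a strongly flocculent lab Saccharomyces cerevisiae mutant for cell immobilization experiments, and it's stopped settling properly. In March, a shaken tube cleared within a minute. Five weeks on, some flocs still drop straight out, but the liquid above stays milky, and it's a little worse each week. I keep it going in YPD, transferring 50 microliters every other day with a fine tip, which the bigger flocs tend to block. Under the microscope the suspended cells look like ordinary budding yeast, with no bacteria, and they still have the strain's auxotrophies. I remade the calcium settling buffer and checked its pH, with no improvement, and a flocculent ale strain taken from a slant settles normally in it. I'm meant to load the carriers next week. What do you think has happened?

You've most likely selected poorly flocculating variants through your transfers. The fine tip excludes big flocs and passes free cells, and about seventeen rounds of that would let a rare variant take over much of the culture. Such cells keep their auxotrophies, and often arise through mutation, repeat loss or silencing of a FLO gene. Your ale control makes the buffer an unlikely cause.

Go back to a frozen stock or slant from March or earlier. Streak on YPD, grow for two to three days at 30°C, and test six or so colonies in your settling assay at the usual culture age. Run the current culture alongside. If the old stock clears within a minute in the same medium, the population has changed. If both settle badly, try a different batch of YPD and check that the cultures have used up their sugar, which can inhibit flocculation.

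Without an old stock, rescue the flocs that still drop out. Let them settle for a minute, discard the milky liquid, and repeat three or four times in fresh calcium buffer. Disperse them in about 50 mM EDTA, which frees trapped cells, then streak and screen as above.

Either route should fit into a week if you start now. Freeze a good clone in 15 to 20% glycerol at -80°C, grow each loading culture from that stock using wide-bore tips, and check settling just before loading the carriers.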